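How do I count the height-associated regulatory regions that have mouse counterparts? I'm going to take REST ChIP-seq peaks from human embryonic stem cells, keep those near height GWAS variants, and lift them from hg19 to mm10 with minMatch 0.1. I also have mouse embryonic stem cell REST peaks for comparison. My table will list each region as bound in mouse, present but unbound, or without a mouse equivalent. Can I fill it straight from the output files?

The unmapped file only supports the label "not mapped by liftOver". Across human REST peaks on these assemblies, expect about 30% to end up there. Ensembl's EPO alignment, release 73, misses a similar share but partly different peaks, so only around 15% fail both. Your third category could therefore include regions you could follow up in mouse.

Query all your regions against EPO too, accepting any with at least one base aligned to a mouse base. Treat a hit from either source as alignable.

A hit from just one source may be wrong, so recheck the liftOver failures (a few hundred, if you have that many) and some successes, requiring 10% aligned in both. If many failures map with the same flanking genes and shared placements agree, retain both sources. If hardly any map, liftOver suffices. Raise the cutoff if you see conflicting positions or broken gene order.

Then enter regions overlapping a mouse peak by at least one base as bound, other placed regions as unbound, and double failures as non-alignable.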